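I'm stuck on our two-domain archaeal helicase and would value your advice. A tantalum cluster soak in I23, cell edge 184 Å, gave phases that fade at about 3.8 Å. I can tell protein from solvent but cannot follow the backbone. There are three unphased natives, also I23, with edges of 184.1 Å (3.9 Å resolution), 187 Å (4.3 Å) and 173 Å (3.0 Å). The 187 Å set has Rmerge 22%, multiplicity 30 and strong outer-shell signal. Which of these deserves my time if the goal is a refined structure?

Spend it first on the 187 Å set, as a partner in multi-crystal averaging. The 184.1 Å crystal is practically isomorphous and offers little new phase information. The 173 Å crystal looks the most informative, but a helicase compressed by 6% may have closed or twisted, leaving no single transformation that relates the two molecules. Don't be put off by 22%, since dividing by √29 gives an Rpim near 4%.

Density-modify the tantalum map and mask whatever helices you can place. Check indexing, because I23 has two choices. In DMMULTI, supply the partner's amplitudes and sigmas, and refine an operator that initially preserves the molecule's placement relative to the symmetry axes.

When the domains become recognisable, carve out their densities and run separate molecular-replacement searches in the 173 Å cell. A marginal top hit is more credible if it sits against the well-placed domain. Phase from both, and build only when both are legible.

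I am drawing on slim precedent and the hinge motion is only a suspicion, so let map connectivity and Rfree be the judges.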